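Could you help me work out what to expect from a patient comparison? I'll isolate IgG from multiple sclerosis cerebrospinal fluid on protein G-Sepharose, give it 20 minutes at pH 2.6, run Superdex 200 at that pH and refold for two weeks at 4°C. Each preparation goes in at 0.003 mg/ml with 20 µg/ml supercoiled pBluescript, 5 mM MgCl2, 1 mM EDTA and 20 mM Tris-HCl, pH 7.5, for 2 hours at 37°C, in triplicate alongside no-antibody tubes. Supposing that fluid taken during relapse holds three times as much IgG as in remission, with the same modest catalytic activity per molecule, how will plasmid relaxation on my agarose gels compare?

The deciding step is that you add every preparation at the same concentration. A threefold richer relapse sample gives you more purified IgG, but that advantage disappears when you adjust it to 0.003 mg/ml. Every tube then holds roughly 20 nM IgG and 10 nM plasmid, with about 4 mM magnesium left free after the EDTA takes its share. A single nick relaxes a supercoiled molecule, so even slow catalysis can be visible in two hours.

That sensitivity raises the question of whether a trace of ordinary nuclease could be doing the nicking. It would have to follow IgG through protein G, stay attached at pH 2.6, where noncovalent complexes generally come apart, and then elute with a 150 kDa protein. DNase I is only about 30 to 40 kDa and separates well from IgG on Superdex 200. Your purification therefore makes carryover an unlikely source of a difference between the groups.

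With equal numbers of equally active antibodies, the nicking rates will be equal. Activity per millilitre of original fluid would be three times higher in relapse, but you would see that only by multiplying the specific activity by the starting IgG concentration.

Expect the relapse and remission lanes to look the same within replicate scatter, each showing a similar partial shift from the supercoiled band to the slower open-circular band, beyond the background in your no-antibody tubes.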